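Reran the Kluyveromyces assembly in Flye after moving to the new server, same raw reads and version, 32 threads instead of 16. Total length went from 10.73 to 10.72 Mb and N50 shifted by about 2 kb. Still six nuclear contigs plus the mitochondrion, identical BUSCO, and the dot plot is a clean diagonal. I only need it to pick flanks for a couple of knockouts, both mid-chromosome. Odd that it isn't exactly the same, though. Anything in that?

No, that's normal variation between Flye runs. Multithreading changes the order in which reads are processed, which can slightly alter repeat boundaries and contig ends, even at the same thread count. A difference of about 0.1% in length, with the same contigs, identical BUSCO and a clean diagonal, means either assembly will do.

Pick one, keep that FASTA with your design notes, and go ahead with the knockouts:

- Take your usual homology arms, typically 500 to 1,000 bp each for Kluyveromyces, since short arms target poorly when end joining is intact.
- BLAST the arms and primers against the assembly to confirm that they're unique.
- Put the screening primers outside the arms, so that junction PCR distinguishes correct replacement from ectopic integration.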